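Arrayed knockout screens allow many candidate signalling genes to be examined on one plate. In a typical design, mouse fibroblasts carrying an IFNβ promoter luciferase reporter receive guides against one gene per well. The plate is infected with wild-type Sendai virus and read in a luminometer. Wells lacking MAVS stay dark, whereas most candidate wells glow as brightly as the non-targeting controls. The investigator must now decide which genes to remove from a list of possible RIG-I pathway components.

Every well received the same stimulus, wild-type Sendai, which can induce full interferon despite the loss of a partial contributor. The MAVS control shows only that core defects are detectable. Before discarding candidates, retest them with established C- or V-deficient Sendai beside wild-type virus, matching dose and time, and add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Because branches can fail separately, measure IL-6 for NF-κB and early non-α4 IFNα transcripts for IRF7, alongside IRF3 dimerisation. Evidence for this masking comes from one adaptor, so its frequency is unknown.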